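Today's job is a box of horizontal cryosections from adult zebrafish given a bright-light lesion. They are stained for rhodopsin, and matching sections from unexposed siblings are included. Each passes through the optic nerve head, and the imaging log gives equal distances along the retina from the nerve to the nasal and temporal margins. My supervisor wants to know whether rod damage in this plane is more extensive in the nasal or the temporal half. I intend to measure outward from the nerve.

Is the nerve a fair place to divide these? It causes trouble in dorsoventral sections, because it sits within the ventral half of the zebrafish retina. Damage lying between the nerve and the middle of that arc gets called dorsal, which can reverse the answer for rods. My sections run from nasal to temporal, though, and the log puts the nerve halfway along them. There is no stretch of retina to misassign, so I'll split at the nerve as intended.

I'll mark as lesioned any retina where rhodopsin signal is reduced by at least 50% relative to the matching position in the siblings. A fixed threshold matters because rod loss fades gradually at the edges. Then I'll measure the lesioned length along the curve on each side, divide it by that side's full length, and compare the nasal and temporal percentages within each fish.

My summary will describe these as lesion extents at the level of the nerve, since that is the plane I was asked about.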